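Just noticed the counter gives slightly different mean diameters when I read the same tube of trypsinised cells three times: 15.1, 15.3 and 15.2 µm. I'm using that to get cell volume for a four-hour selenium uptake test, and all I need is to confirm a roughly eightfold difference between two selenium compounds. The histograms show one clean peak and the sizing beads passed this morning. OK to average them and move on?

Yes, average them to 15.2 µm and move on. That gives a volume of about 1.84 pL per cell, assuming spheres. Your readings are within 0.1 µm of the mean, which is ordinary counter repeatability and amounts to about 2% either way in volume, negligible beside an eightfold difference. Just record the mean as one measurement, since all three reads came from the same tube.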